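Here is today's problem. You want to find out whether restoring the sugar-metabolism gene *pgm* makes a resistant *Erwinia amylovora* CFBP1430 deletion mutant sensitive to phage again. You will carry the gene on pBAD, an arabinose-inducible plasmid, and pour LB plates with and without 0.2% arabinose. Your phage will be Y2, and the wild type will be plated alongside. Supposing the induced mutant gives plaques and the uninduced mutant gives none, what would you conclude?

You would conclude that *pgm* restores infection, and you would be right. Let us see why.

Whenever you induce a gene, you also feed the cells the inducer. That becomes a problem when the inducer can produce your result by itself. It happens in this very mutant: on LB, 0.2% arabinose restores infection by phages Bue1, L1 and S2 with no *pgm* in the cell. With those phages, you would need the mutant carrying an empty plasmid, given the same arabinose, and you could credit the gene only with rescue beyond that.

Now look at which phage you are using. It is Y2, and arabinose does not restore Y2 infection of this mutant on LB. We know that for this strain, this sugar and this medium. We don't have an explanation for the rescue of the other phages, but we don't need one. Whatever the explanation turns out to be, arabinose alone does not give you Y2 plaques.

So do the ordinary experiment. First, grow the complemented mutant and the wild type. Second, make lawns of each on LB with and without 0.2% arabinose, using one batch of medium. Third, prepare tenfold dilutions of Y2 and spot equal volumes on all four lawns. Fourth, incubate them together and choose spots in which you can count separate plaques. Fifth, work out each titer by dividing the count by the volume spotted and multiplying by the fold dilution. Twenty plaques would thus represent ten times as much phage in a thousandfold dilution as in a hundredfold one.

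Then read the plates. The wild type tells you that your phage stock is active. The uninduced mutant gives you the resistant baseline, and the induced mutant shows what expressing the gene does. You need no extra inducer control. If Y2 plaques appear on induction, write down that *pgm* complements the deletion and move on.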